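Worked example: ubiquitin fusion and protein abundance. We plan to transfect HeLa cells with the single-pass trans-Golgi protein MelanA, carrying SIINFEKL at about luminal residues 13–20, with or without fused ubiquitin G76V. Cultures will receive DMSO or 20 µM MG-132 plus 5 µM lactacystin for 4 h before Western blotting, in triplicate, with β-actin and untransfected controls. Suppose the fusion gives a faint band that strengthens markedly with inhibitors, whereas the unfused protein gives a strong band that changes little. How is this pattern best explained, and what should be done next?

A faint band could reflect either poor synthesis or rapid destruction. Its marked recovery within 4 h of proteasome inhibition shows that the fusion is being made and points to rapid removal. The unfused protein changes little, which argues against a general boost in expression from the drugs. β-actin checks loading, and the untransfected cells establish that the bands come from the plasmids.

Might the SIINFEKL insert misroute MelanA and so cause its degradation? Both constructs carry the same insert at the same position, and the unfused protein is abundant and barely responds to the inhibitors. Whatever the epitope does to trafficking, it is not enough to make MelanA a short-lived proteasome substrate. The difference follows the ubiquitin.

That makes mechanistic sense. The G76V substitution prevents deubiquitinating enzymes from efficiently cutting ubiquitin off, so it stays attached and can seed a polyubiquitin chain that directs the whole protein to the proteasome.

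The next step is to measure turnover directly. We would run a cycloheximide chase on both constructs, sampling at about 0, 0.5, 1, 2 and 4 h with and without inhibitors, and express each band relative to its own starting level. We expect the fusion to disappear much faster and the inhibitors to slow that loss. The best explanation is that fused ubiquitin lowers MelanA abundance by targeting it for rapid proteasomal degradation, and the chase will show how much it shortens the half-life.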